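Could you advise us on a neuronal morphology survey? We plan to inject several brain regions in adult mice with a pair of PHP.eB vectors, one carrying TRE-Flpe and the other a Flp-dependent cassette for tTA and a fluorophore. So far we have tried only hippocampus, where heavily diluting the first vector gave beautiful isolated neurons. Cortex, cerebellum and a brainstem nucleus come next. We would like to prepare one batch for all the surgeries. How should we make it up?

Make a separate mixture for each region, because the Flpe leak and genome load that trigger labelling differ among cell types. Begin with driver:amplifier genome ratios of 1:10,000–1:1,000 for CA1, 1:300 for cortex and 1:30 for Purkinje cells. Treat these as provisional, and test about threefold either side. For brainstem, span several orders of magnitude, including driver-rich mixtures.

Hold the amplifier at around 60% of the volume and vary only the driver, since overall dilution suppresses activation disproportionately. Include a constitutive marker of another colour. At three weeks, strong marker with scarce labelling calls for more driver.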